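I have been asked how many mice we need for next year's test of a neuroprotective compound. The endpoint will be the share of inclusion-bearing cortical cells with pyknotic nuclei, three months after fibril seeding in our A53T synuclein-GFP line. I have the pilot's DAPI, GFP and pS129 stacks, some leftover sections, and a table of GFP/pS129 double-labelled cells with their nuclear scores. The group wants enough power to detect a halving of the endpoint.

My answer depends on the baseline rate, and this table cannot supply it. It omits inclusions without pS129, which are uncommon but often belong to dying cells. The full rate is qa + (1 − q)b, where q is the negative share and a and b are the pyknosis rates in negatives and positives. I only have b, which could be severalfold too low. That gap is poorly quantified, so I need our own values.

I'll rescore the stacks with pS129 switched off, marking bright compact or flame-shaped GFP against thresholds from unseeded transgenics. After matching inclusions to nuclei in 3D, I'll record pyknosis and pS129 separately. Anti-GFP, ubiquitin and TUNEL on spare tissue will test the negatives.

I also need GFAP and NeuN stains. At three months most hosts could be long-lived astrocytes, with the vulnerable neurons already gone. If so, I'll propose an earlier, neuron-specific endpoint and pilot that.

Then I can take the corrected mean m and between-mouse standard deviation s, and estimate 16s²/(m/2)² mice per group for 80% power at two-sided 5% significance.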